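Tell a model how many sources produced your data, and any error in that number will leak into its answers. Forensic analysts face this with DNA mixtures. When the program MaSTR assumes one contributor too many, its Simple likelihood ratio can favour including someone who contributed nothing. Probably the spare contributor offers extra chances to match, since that score lets a person fit different components at different genetic markers. An assumption about counting emerges looking like evidence.

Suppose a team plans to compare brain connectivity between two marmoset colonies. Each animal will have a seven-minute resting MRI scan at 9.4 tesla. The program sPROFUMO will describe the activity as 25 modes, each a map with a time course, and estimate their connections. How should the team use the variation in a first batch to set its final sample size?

That variation also depends on an asserted count, with modes in place of contributors and connections in place of the forensic score. Here, though, the suspected mistake is too few. Blending distinct signals can produce false connections that vary among individuals, so the team might budget extra animals to overcome scatter of its own making.

In large human cohorts, moving sPROFUMO from about 25 to 100–150 modes yields sparser, far more similar connectivity, even with short scans, probably because networks' subcomponents get their own overlapping modes. A modest marmoset sample may behave differently. The team should therefore fit 25, 100 and 150, and count the modes that hold real signal. The older PROFUMO can discard all but about 40, and upgrading alone may not prevent this. It should then compare between-animal consistency, but because the program's pull toward the group average can also raise it, the team should recompute connectivity without that pull and choose the dimensionality by cross-validated prediction of a separate trait before calculating sample size.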